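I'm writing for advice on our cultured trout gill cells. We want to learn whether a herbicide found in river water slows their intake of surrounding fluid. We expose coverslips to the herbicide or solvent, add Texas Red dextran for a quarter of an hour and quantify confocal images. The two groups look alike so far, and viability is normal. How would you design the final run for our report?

Each image is produced by two processes, with dextran arriving in new vesicles while earlier dextran is recycled outside. Some cells expel over a third of their load in five minutes. A chemical that slows both processes can leave your 15-minute images unchanged.

Build the run around a 60-second exposure to 1–2 mg/mL dextran, with each coverslip on its own timer. Improve detection if necessary, but keep it brief. Add groups at 3, 5 and 10 minutes, holding total herbicide contact constant.

Use other coverslips to measure recycling. Load them untreated for two hours, rinse, and transfer them to dye-free medium containing herbicide or solvent. Record the fraction left every minute for five minutes. Call the initial fractional loss per minute k, and keep your entry pulse below 0.2/k.

These timings come from limited work on fly cells, and long loading can hide fast recycling, so check that your earliest control points rise linearly.

An early shortfall that disappears later, with slower recycling, means the herbicide inhibits both processes. For now, report only unchanged net accumulation.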